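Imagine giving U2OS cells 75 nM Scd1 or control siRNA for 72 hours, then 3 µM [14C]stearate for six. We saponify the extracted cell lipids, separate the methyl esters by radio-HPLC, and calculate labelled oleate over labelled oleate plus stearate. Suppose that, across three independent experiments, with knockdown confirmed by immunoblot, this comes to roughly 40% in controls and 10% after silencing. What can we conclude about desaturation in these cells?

The denominator here is the labelled stearate and oleate recovered from the cells themselves, which matters because silenced cells might take up a different amount of substrate. If they took up half as much and desaturated it normally, both peaks would halve and the percentage would stay the same. To distort the ratio, extra uptake would have to swamp the enzyme, which is unlikely with only 3 µM stearate entering much larger cellular lipid pools over six hours. Saponification also recovers the fatty acids from both phospholipids and neutral lipids, so we count them wherever they were stored.

We can therefore conclude that Scd1 silencing strongly reduces desaturation of stearate to oleate in U2OS cells. The fraction converted falls from 40% to 10%, a reduction of roughly 75%, in keeping with the loss of protein on the immunoblot. Scd1 accounts for most of this conversion, and the remainder is compatible with enzyme left after an incomplete knockdown.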